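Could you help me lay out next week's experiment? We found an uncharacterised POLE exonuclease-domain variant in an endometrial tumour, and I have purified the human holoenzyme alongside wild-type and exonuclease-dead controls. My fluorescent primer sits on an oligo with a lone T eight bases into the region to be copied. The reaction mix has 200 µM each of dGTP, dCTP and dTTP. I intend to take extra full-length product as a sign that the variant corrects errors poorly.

Your design suits the question, so go ahead. The arrangement that misleads people is a lone template C with dGTP left out. At 200 µM dNTPs, normal human Pol ε gets through that position, usually by putting in A, roughly as well as an enzyme with no exonuclease. You are challenging it at T, where proofreading does hold read-through down, as it does at A and G.

Start by titrating the three proteins with all four nucleotides, and choose amounts that give equal synthesis. Then set up your three-nucleotide reactions with several hundred times more primer-template than enzyme. This makes a second attempt on a stalled strand unlikely. Stay at 200 µM, since dropping to cellular levels of roughly 5–35 µM can erase the contrast you need.

Run the reactions at 37 °C, stop an aliquot every minute for four minutes and resolve the products on a denaturing gel. Measure the stalled and full-length bands, ignoring unused primer, and work out 100 × full-length / (full-length + stalled).

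Look for growing amounts of product, ample leftover primer and a flat percentage. If you have all three, average the four values. If the percentage climbs, enzyme is probably returning to stalled strands, so use less of it or shorten the incubation.

Not every lab sees the same pattern, and few flanking sequences have been examined, so verify on your gel that the dead control clearly exceeds wild type. Then read the variant as you intended. Bypass above wild type and approaching the dead control supports a proofreading defect. Report it as a relative ranking, because it does not tell you the mutation rate in the tumour.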